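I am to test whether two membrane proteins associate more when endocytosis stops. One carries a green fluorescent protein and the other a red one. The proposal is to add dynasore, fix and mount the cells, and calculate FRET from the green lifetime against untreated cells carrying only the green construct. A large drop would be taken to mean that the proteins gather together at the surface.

The trouble is that I could get that drop with no association at all. In fixed, Mowiol-mounted MTLn3E cells with eGFP- and TagRFP-tagged CXCR4, dynasore treatment adds light to both channels and leaves an apparent donor lifetime around a third of normal. Probably the drug itself fluoresces and survives processing. My preparation may differ, but an untreated reference could never warn me.

So I would rather use dominant-negative dynamin or a knockdown. Any inhibitor I still want must first go on cell-free, untransfected and donor-only wells, with matching vehicle wells, through the entire protocol. I will record lifetime and raw green and red intensity before fixing and again after mounting. Extra light, or a shorter lifetime where there is no acceptor, fails the compound.

Could I simply use dynasore-treated donor-only cells as my reference? They should expose the problem, but may not cancel it, since dim cells take a larger share of their photons from background than bright ones.

I will rewrite the proposal around dominant-negative dynamin and verify that it stops internalisation.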